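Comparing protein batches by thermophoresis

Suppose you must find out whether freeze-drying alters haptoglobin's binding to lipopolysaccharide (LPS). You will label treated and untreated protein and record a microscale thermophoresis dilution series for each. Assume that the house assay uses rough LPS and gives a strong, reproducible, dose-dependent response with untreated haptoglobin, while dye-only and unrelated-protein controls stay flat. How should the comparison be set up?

Use the house assay as it stands. The form of LPS becomes a concern when a blank result could hide a real interaction. In NMR of soluble E. coli LPS transport proteins, for example, rough LPS can appear not to bind, while the smooth form, bearing O-antigen, yields mappable shifts. Here the rough preparation already produces a clear response with sound controls, so binding is not being missed. Hold the buffer and labelling conditions constant, include the usual controls, and run both batches in replicate against one rough LPS stock.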